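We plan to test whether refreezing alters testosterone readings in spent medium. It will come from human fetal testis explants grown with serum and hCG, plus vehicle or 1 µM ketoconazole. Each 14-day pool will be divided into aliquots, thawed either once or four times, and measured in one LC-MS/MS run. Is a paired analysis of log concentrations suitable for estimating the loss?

Your cultures combine a stimulant with a partial inhibitor of the same pathway, and one can offset the other. That is probably how hCG can obscure ketoconazole's effect. Findings vary among labs, so anyone modelling androgen deficiency should give hCG a separate arm and check suppression.

To mislead you, though, masking would have to enter your comparison, and yours is between aliquots of a single pool. Whatever hCG did to secretion, both aliquots start with the same testosterone concentration.

Keep the cultures as planned and use the paired analysis. For each pool, subtract the log concentration after one thaw from that after four. Average those differences, back-transform, and report the percentage remaining with its confidence interval.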